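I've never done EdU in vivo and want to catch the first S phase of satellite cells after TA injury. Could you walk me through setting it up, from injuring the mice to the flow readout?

I'd label from 24 to 40 hours after injury, since satellite cells in young mice generally begin entering their first S phase during the second day. Pilot it with about three mice, under your approved animal protocol.

1. Under isoflurane with analgesia, inject 10 µL of 1.2% BaCl2 along the TA with a microsyringe and 30 gauge needle. The usual 50 µL kills more satellite cells and delays division in the survivors. Check coverage on pilot sections, since uninjured patches dilute the EdU positive fraction. Injuring at 5 pm puts the harvest at 9 am two days later.
2. Dissolve EdU at 5 mg/mL in sterile PBS, warming if needed. Give 25 to 50 mg/kg intraperitoneally at 24, 30 and 36 hours, because each dose clears quickly.
3. Harvest at 40 hours. Include an uninjured mouse given EdU as a baseline and an injured mouse without EdU to set the gate.
4. Mince finely and digest with shaking at 37 °C for 60 to 90 minutes in collagenase II (about 700 U/mL), adding dispase (about 1 U/mL) for the last 30. Triturate and filter at 40 µm.
5. Stain with a fixable viability dye and for CD31, CD45, Sca1, integrin α7 and VCAM1. CD34 falls with activation, so avoid relying on it.
6. Fix for 15 minutes in 4% paraformaldehyde, permeabilise with saponin and run the click reaction for 30 minutes in the dark, using freshly diluted ascorbate additive. Copper damages PE, its tandems and GFP, so add those antibodies afterwards or use a copper-protected kit.
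7. Wash, add DAPI and acquire slowly. Gate live singlets negative for CD31, CD45 and Sca1 and positive for integrin α7 and VCAM1, then plot EdU against linear DAPI.

Expect few cells this early, as even 10 µL kills about half, so run the whole sample and pool TAs if needed. Spare some bone marrow from an EdU mouse, because a positive signal there shows that both injection and chemistry worked.

This schedule tells you what fraction of the survivors has entered S phase. To find when entry begins, or avoid night injections, give separate groups a single pulse two hours before harvest at 24, 32, 40 and 48 hours.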